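When does a low count reflect the definition used?

Certain mobile DNA elements carry neighbouring sequence into new locations. Analysts who insist on a long, uniquely matching segment overlook real transfers that are tiny or shared between copies. Comparing these with candidate parent elements can recover them. Any fixed standard of proof will make events that cannot meet it seem rare.

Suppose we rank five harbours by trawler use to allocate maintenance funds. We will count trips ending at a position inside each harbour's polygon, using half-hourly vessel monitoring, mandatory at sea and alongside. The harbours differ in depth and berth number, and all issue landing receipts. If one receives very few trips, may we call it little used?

Not yet. The in-harbour position is our standard of proof, and silent calls are the overlooked transfers. Mandatory reporting can leave roughly an eighth of trips without a port record at one end. If silence clusters at one harbour, its arrivals disappear into merged trips credited elsewhere. As with the DNA, context can identify them, whereas gap flags leave them unassigned. Before ranking, do the following.

1. Give each harbour a zone, starting at ten nautical miles and shrinking it where boats fish or pass.
2. Infer a call when a vessel disappears inbound and reappears outbound with time beyond that needed for transit, tuning thresholds per harbour.
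3. Corroborate with receipts, rejecting harbours reachable only at impossible speeds.
4. Time arrivals and departures from travel to the dock, then recount.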